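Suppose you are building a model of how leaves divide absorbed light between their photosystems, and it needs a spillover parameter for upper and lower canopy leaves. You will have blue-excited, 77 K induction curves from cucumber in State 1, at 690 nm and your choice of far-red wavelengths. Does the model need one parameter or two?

Your detector setting feeds straight into that model. In these leaves Fv/Fm is smallest around 750 nm, so reaching further out to avoid PSII actually increases apparent spillover. Scan your leaves from 730 to 780 nm and try the minimum.

Divide Fv/Fm there by its 690 nm value and call that A. Spillover is (A − γ)/(1 − γ), where γ is PSII's direct share of Fm. Carry through 0–20%, a serviceable range at 760 nm, separately for each layer, because equal shares never change the order. Adopt two parameters only if the gap remains.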